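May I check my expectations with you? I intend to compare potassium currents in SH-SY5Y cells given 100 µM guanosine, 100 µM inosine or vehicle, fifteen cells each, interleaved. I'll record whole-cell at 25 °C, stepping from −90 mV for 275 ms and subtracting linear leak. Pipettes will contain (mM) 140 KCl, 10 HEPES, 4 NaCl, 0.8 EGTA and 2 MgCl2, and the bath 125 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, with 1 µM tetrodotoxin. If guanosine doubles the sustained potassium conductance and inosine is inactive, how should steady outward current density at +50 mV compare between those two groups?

The guanosine group should show about twice the steady outward current density of the inosine group, and inosine should look like vehicle.

The current is conductance times driving force, so I'd start with your solutions. With 140 mM potassium inside and 4 mM outside at 25 °C, the reversal potential is about −91 mV. At +50 mV that leaves about 141 mV of driving force in every group, so doubling the conductance doubles the current. As an illustration, 0.2 nS/pF would give 28 pA/pF and 0.4 nS/pF would give 56 pA/pF, for cells of similar capacitance.

Is anything else flowing late in the step that could dilute the ratio? Tetrodotoxin blocks the sodium current, which would have inactivated by then anyway. Calcium current in 2 mM calcium is small at +50 mV, and linear leak is subtracted. Holding at −90 mV makes any fast transient potassium current available, but that should have largely decayed by the end of 275 ms. Averaging the last 25–50 ms will therefore give you essentially the sustained potassium current.

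I'd also think about series resistance, since the larger current loses more of its command voltage. If the currents are roughly 0.5 and 1 nA and you have 3 MΩ left after ordinary compensation, the errors are 1.5 and 3 mV. That difference is about 1% of the driving force, at a voltage where activation is nearly maximal, so the ratio barely moves.

Individual cells will vary, and the groups may overlap. With a cell-to-cell spread of, say, 40%, fifteen cells give a standard error of about 10% on each mean, and interleaving shares any drift among the groups. A twofold difference should stand out clearly.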